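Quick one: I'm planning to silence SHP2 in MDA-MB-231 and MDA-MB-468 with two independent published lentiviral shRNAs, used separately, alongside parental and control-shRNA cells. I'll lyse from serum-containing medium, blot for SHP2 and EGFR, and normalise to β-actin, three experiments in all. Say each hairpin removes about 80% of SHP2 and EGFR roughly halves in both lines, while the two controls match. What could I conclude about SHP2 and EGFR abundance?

The EGFR band reflects receptor that is synthesised, survives turnover, dissolves in lysis buffer and is recognised on the blot, divided by an actin signal. Inside the cell, EGFR can sit at the surface, enter endosomes, recycle or be degraded. Relocation alone should leave a whole-cell measurement unchanged, whereas reduced synthesis or faster destruction would be a real fall in abundance. A hairpin could lower EGFR through an unintended target, but two independent sequences are unlikely to share that accident, and the matching controls argue against an effect of transduction.

At lysis, some receptor could stay in the discarded pellet, while at blotting some could run as a ubiquitinated smear or carry a modification that masks the epitope. To mimic this result, roughly half the normally detected receptor would have to be diverted specifically after knockdown. RIPA or SDS buffer extracts surface and endosomal EGFR well, and ordinary serum provides little EGFR stimulation compared with an EGF pulse. Diversion on that scale in both lines is therefore unlikely.

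At the final division, actin per unit of protein would have to double to create the effect, which is implausible and would be apparent with equal protein loading. MDA-MB-468 carries amplified EGFR and needs a suitably short exposure, but saturation of that band would tend to hide a decrease.

The supported conclusion is that SHP2 is needed to maintain normal steady-state EGFR protein levels in both lines growing in serum, with about 80% depletion lowering EGFR by roughly half. The effect may be indirect, and the experiment does not distinguish synthesis from degradation, measure surface receptor or show that SHP2's phosphatase activity is responsible.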